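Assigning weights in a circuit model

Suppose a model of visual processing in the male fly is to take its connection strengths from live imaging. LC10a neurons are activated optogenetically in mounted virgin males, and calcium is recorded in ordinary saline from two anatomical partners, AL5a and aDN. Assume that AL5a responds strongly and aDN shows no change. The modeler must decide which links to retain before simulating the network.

Deleting the aDN link would remove a working pathway from every simulation. Inhibition hides this response even when stimulation is strong enough to drive AL5a. Before fitting weights, apply 150-300 µM picrotoxin with 50 µM CGP54626 for 15 minutes, and stimulate again in that solution. A response appears in the aDN dendrites, larger at the higher dose. Separate it from spontaneous events by requiring that it follow the light and be absent in vehicle-only flies and treated flies lacking retinal. Retain the pathway in the model, marked as detectable when inhibition is blocked.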